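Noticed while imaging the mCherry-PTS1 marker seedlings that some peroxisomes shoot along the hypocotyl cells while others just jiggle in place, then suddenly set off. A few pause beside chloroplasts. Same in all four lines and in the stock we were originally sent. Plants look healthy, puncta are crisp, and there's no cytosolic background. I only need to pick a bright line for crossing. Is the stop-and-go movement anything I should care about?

No, that's normal. Plant peroxisomes are carried along actin filaments by myosin XI motors, so they alternate between fast runs and jiggling in place, and they often linger beside chloroplasts, with which they exchange metabolites. Seeing it in all four lines and the original stock, with crisp puncta and healthy plants, just tells you that the cells are alive and the marker is behaving.

Go ahead and compare the lines at identical settings, using several seedlings of the same age. Pick one that is bright and consistent between seedlings, without large clumps of peroxisomes. If you have segregation data, favour a homozygous line from a family that segregated 3:1, because a single insertion locus is easier to follow and very bright multicopy lines are more prone to silencing. Keep seed of the runner-up.

Use the marker line as the pollen donor, so that red puncta in the F1 confirm that the cross worked.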